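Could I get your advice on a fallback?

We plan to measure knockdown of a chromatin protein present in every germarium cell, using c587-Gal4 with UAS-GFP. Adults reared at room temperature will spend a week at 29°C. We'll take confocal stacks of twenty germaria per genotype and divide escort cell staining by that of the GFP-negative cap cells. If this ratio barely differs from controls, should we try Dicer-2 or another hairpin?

Look at your denominator before either. You are calling cells unaffected because a reporter stays silent, and a reporter with requirements of its own can stay silent through real activity. Yeast two-hybrid tests report binding through growth, and can miss a true interaction, probably because one partner is destroyed too quickly to support a colony.

Your GFP likewise has to build up before it shows. If the dark cells also lose protein, both halves of the ratio fall, and you could reject an excellent hairpin.

With c587, RNAi does reach cap cells, along with escort and early follicle cells, probably because silencing takes less Gal4 than visible fluorescence. Rearing at 18°C won't keep them intact. Use germ cells as your staining reference instead. Subtract background, then divide knockdown intensity by control intensity separately for escort cells and cap cells. Expect a strong hairpin to lower both.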